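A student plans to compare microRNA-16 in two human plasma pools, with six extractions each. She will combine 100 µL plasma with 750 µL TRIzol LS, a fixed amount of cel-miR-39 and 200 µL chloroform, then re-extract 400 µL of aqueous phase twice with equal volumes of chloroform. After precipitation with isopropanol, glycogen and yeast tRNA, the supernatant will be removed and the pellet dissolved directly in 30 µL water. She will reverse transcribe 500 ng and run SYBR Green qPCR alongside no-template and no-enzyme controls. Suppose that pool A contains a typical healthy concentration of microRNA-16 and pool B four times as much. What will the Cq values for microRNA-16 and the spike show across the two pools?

I picture a microRNA-16 molecule in plasma, sheltered mostly by Argonaute. TRIzol LS strips that protein away but disables the RNases at the same time. The naked spike is equally safe, provided it joins after the TRIzol, as listed. Both enter the aqueous phase and stay there through the chloroform extractions. In isopropanol, such scarce, short molecules might fail to precipitate, but glycogen and tRNA carry them into the pellet.

Now my molecule wakes up in water without an ethanol wash, and I wonder whether its companions will inhibit the enzymes. The two extra chloroform extractions should have removed most of the phenol. Some guanidinium remains: as a rough estimate, one or two microlitres of molar supernatant in 30 µL gives a few tens of millimolar, diluted several-fold in reverse transcription and again in qPCR. Serious inhibition would generally need considerably more, so a well-drained pellet should be fine. Any slight delay would also affect both pools alike, whereas erasing the difference would require about fourfold more inhibition in B.

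Next, does taking 500 ng cancel the difference? It could if the mass rose in step with microRNA-16. But 100 µL of plasma supplies only nanograms of RNA at most, so the measured mass is almost entirely yeast tRNA. With equal carrier additions, sufficient to supply that input, she takes essentially the same fraction of each extract. My molecule reaches the reverse transcriptase intact and in proportion to its starting concentration.

I expect microRNA-16 to be readily detected in both pools, with a Cq about two cycles lower in B, assuming near-doubling each cycle. The cel-miR-39 Cq should be about the same in both, so the spike-normalised difference remains about two cycles, or fourfold. The controls should be negative or show only late background.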